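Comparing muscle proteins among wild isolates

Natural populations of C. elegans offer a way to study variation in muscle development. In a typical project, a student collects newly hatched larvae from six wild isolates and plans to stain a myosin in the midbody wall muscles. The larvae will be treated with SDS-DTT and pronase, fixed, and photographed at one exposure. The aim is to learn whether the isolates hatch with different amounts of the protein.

Digest each isolate to the same appearance. Outwardly normal strains may require anywhere from 7 to 30 minutes of pronase, so a shared time can destroy one while leaving another impermeable and falsely dim. Examine 1–2 µL from every tube every few minutes. When fragments and single cells, resembling dust at 100×, start increasing, quench that tube with serum-containing L-15. If an isolate is still intact at 30 minutes, its lack of staining says nothing about myosin. This range reflects one laboratory's experience, so try each isolate beforehand.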